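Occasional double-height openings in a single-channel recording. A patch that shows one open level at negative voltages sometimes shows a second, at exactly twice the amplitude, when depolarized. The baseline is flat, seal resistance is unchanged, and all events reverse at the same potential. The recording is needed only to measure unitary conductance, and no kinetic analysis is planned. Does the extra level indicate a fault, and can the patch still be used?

The extra level is not a fault, and the patch can be used. A level at exactly twice the amplitude, with the same reversal potential, means that at least two channels of the same type are present and occasionally open together. Depolarization raises their open probability, so overlaps that were too rare to see at negative voltages become visible.

Measure the unitary current between adjacent levels, normally closed to first open, using only events long enough to reach a flat top, since filtering reduces the height of brief ones. Alternatively, fit Gaussians to an all-points histogram and take the spacing between neighboring peaks. Plot that current against voltage at five or more potentials and fit the linear portion for slope conductance.

If event detection is automatic, set it to recognize two open levels so that double openings are not averaged in with single ones. The number of channels matters for open probability and dwell times, but it does not affect unitary conductance.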